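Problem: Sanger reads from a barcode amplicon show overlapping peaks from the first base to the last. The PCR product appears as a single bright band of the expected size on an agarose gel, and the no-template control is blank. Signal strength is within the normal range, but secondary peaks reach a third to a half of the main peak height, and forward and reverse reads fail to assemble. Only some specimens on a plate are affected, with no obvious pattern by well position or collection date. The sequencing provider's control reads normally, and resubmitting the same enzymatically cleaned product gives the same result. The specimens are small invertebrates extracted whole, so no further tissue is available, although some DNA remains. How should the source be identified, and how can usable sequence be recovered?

The likeliest cause is a second template of similar length, from gut contents, parasites, symbionts or contamination. Next is leftover PCR primer from incomplete cleanup, which sequences both strands at once. Nuclear pseudogenes usually leave some clean stretches.

Gel purify a few affected products and resequence them. Clean reads implicate primer carryover, so repeat the cleanup with fresh enzyme. If they remain mixed, clone and sequence 8 to 12 colonies each, or use tagged Nanopore or Illumina amplicon sequencing for many specimens. Either recovers the barcode and reveals the source through BLAST. Translate coding sequences to check for stops and frameshifts.

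Alternatively, reamplify with group-specific primers, which is often cheapest for routine work. Test on the existing product or diluted extract first to conserve DNA.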